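On the floor of a migration well, there may lie cells that crossed the membrane above and then let go. Counting only the membrane's underside misses them, so a treatment that promotes detachment can appear inactive. More generally, a measurement restricted to one location fails when treatment changes where the target resides.

**Worked case**

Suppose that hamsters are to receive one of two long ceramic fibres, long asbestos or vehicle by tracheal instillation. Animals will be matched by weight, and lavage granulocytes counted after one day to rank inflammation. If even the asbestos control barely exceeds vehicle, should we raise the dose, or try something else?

The design samples a single compartment, so a response accumulating elsewhere would look weak. Lavage fluid corresponds to the membrane, and lung tissue to the unexamined floor. Here, however, the missed cells would be those that stay put. The fibres could be wrongly judged mild, and raising the dose might only deepen unseen injury.

In mice, long mineral fibres can produce severe lesions with counts modest enough to reverse a ranking, possibly because congested areas wash out poorly. Whether hamsters behave similarly needs checking. Keep the dose and timing, and add histology animals to each group. Fix their unlavaged lungs in 10% formalin and score coded sections of every lobe. If asbestos registers only in tissue, distrust the lavage order. Judge the ceramic fibres on both readouts, reporting conflicts as unresolved.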